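A yeast geneticist would naturally assume that steady exposure to a polymerase gives the fairest test of whether silenced DNA can be read. In fact, silencing blocks the enzyme strongly at two hours but leaks with prolonged exposure, possibly because brief openings are exploited over generations. The long assay understates protection.

A toxicologist might likewise bleed mice when they become ill, days after dosing. Yet proteins released by the injured heart may have come and gone by then, probably because release slows while removal continues. In each case, an early effect is real but has faded before anyone measures it.

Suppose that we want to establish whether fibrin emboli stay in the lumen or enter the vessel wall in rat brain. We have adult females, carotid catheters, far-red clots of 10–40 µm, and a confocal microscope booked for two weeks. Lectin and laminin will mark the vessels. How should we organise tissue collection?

Each animal provides one snapshot of something the body is working to remove, so a late snapshot will understate what happened. Lodged clots are our counterpart of the early silencing and the heart proteins. The yeast can be sampled repeatedly from one flask, but we need separate rats for every time.

Mouse schedules spanning days are a poor guide. In rats, such clots can be gone from vessels and parenchyma within 24 hours, leaving nothing to locate. The evidence is limited, and the route of removal is unknown.

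1. Mix the clots with a low, counted dose of polystyrene beads in another colour.
2. Collect pilot brains immediately and at 1, 3, 6 and 24 hours. These times are reasonable but untested.
3. Exclude animals with few or no beads.
4. Divide each clot-to-bead ratio by the immediate ratio to estimate the fraction remaining.
5. Schedule the main collection while clots are plentiful, and use beads for questions about extravasation over days.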